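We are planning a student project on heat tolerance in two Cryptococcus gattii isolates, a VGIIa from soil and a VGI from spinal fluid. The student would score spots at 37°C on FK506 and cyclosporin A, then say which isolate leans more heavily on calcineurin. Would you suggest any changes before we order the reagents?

Those spots record drug response, which can understate need. One tolerant VGIIa strain suffers clearly from calcineurin deletion on agar at 37°C but only modestly from the inhibitors, with a less definite gap for cyclosporin A. Its mutants' advantage over those of sensitive strains is real on plates and vanishes in shaken liquid.

Your soil isolate could be similar. Obtain two independent deletion mutants per isolate, making sure one parent is drug-sensitive. Have the student compare mutants with parents at 24°C and 37°C, and rank the isolates separately for agar and liquid.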